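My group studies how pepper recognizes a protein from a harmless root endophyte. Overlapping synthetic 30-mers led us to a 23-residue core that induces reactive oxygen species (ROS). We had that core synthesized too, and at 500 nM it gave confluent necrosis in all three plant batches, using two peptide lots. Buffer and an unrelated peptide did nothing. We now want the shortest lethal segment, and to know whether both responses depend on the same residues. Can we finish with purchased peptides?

Yes, you can. Carrier fusions are needed when a free core gives ROS without dependable death, since a nonlethal peptide may then conceal an active sequence. Your synthetic core produces necrosis across plant batches and peptide lots, so the free format supports both readouts. Continue with it as follows.

1. Run a dilution series of the core, from roughly 1 nM to 1.5 µM, and estimate the half-maximal concentration for each response. Choose one infiltration dose well above the value for death.

2. Order stepwise truncations from each end, with purity and mass verified. Use single-residue steps near the point where activity falls, then combine the two boundaries in one peptide and test that as well.

3. Infiltrate all candidates at equal molarity. Put the 23-residue core and your unrelated peptide on every leaf, and rotate the positions between leaves. Score on days two to five in three independent experiments.

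4. Record a truncation as nonlethal at that dose when it repeatedly resembles the negative control while the core kills on the same leaf. Make sure that it dissolved fully, because trimming can change solubility.

5. Measure ROS from the same peptides in a luminol leaf-disc assay at 1 µM, retesting negatives at 10 µM. Compare half-maximal concentrations among the active ones to catch partial losses of potency.

6. Replace each non-alanine residue of the shortest lethal peptide with alanine in turn, and run both assays. If largely the same positions are essential, that supports a single epitope. Introduce the inactivating substitutions into the full-length protein to confirm that it loses both responses.

When you write up the work, give the ROS minimum and the death minimum separately, as they need not coincide. State the dose for each and say that both were determined with free synthetic peptides in pepper.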